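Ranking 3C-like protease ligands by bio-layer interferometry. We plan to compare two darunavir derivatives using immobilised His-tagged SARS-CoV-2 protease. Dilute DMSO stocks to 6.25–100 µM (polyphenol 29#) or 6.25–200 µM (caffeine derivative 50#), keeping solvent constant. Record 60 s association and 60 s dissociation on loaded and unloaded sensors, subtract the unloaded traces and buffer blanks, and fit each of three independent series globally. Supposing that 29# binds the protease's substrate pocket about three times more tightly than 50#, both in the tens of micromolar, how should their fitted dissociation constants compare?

Let's sketch the two sensors and see what subtraction removes. Both see the same compound and DMSO, so bulk solvent effects largely cancel, and buffer blanks handle drift from the loaded surface. Only one carries protein, though, so any sticking outside the pocket survives subtraction. A polyphenol is the likelier offender.

How much would it take to matter? Suppose the true constants are 20 and 60 µM. At their top concentrations, 29# fills about 83% of its sites and 50# about 77%, so both curves should bend clearly. Weak sticking adds a roughly linear term, which usually makes the fitted affinity look weaker. To erase a threefold gap, the extra signal from 29# at 100 µM would need to be roughly comparable to its pocket signal. That is possible, but nothing here points to that much, and we would expect to see it as poor saturation, oversized responses or incomplete dissociation. A smaller contribution would shift the ratio while preserving the order.

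The reference could also err in the other direction. If these are nickel sensors, the unloaded one exposes more metal, which some polyphenols bind, so we could subtract too much. That depends on the sensor and on the compound having a chelating group, and a substantial effect would show directly in the raw reference traces.

Finally, does the size difference between the ligands matter? It changes the maximum response, which we fit separately for each, while the dissociation constant comes from the concentration dependence. At these affinities, 60 seconds should normally suffice to approach equilibrium.

We should therefore expect 29# to give the lower fitted dissociation constant, roughly a third that of 50#, with both in the tens of micromolar. If the traces rise and fall too quickly to resolve rates, we should take the constants from the plateau responses.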